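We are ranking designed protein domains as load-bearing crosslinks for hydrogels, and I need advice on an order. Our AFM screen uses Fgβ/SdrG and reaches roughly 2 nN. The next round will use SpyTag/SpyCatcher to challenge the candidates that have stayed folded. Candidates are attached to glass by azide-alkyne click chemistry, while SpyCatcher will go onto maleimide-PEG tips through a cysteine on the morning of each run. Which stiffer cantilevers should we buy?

Hold off on the order, because your force ceiling will probably fall. The fresh maleimide-thiol bond on the tip can limit the entire tether, however strong the glass attachment is. Reversible pickup reloads tip anchors many times, which is thought to hydrolyze their succinimide rings into a stronger open form. With SpyCatcher, an anchor's first pull is also its last.

1. Run a pilot with your existing cantilevers. Evidence for the drop is sparse, and it has no established size.
2. Select single tethers with the correct fingerprint, and compare median and upper-percentile detachment forces at similar loading rates. The rate is retraction speed times the final slope of force against piezo travel.
3. Leave your toughest candidates on Fgβ/SdrG. If covalent capture is essential, try maleimide-free tips or a mildly alkaline soak after conjugation, checking that SpyCatcher still works.
4. Test soaked against unsoaked tips with one candidate. Higher forces after soaking implicate the closed ring.
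5. Credit a candidate that stays folded only with the load it actually experienced.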